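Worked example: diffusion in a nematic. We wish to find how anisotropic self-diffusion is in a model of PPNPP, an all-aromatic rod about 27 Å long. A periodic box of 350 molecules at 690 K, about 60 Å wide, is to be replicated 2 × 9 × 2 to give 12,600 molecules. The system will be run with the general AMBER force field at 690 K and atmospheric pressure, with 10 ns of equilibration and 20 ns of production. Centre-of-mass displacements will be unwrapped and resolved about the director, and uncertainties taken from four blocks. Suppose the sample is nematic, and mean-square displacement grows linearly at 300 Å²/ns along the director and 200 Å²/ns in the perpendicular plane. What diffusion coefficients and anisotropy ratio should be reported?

The starting sample consists of 36 identical copies, so we first ask whether 10 ns can erase the 60 Å repeat. The measured slopes imply root-mean-square displacements in that time of about 55 Å along the director and 45 Å across it, or two molecular lengths and many molecular widths. With freshly assigned velocities, the copies diverge quickly and molecules change neighbours many times. A pattern of wavelength L decays diffusively in L²/(4π²D), roughly 2 ns even in the slower direction. The equilibration is therefore sufficient.

We now apply the Einstein relation, in which each dimension contributes 2Dt to the mean-square displacement. Motion along the director is one-dimensional, and motion in the perpendicular plane is two-dimensional:

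D∥ = 300/2 = 150 Å²/ns = **1.5 × 10⁻⁹ m²/s**

D⊥ = 200/4 = 50 Å²/ns = **5.0 × 10⁻¹⁰ m²/s**

The anisotropy ratio is **D∥/D⊥ = 3.0**. Each value should be reported with its standard error from the four blocks.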